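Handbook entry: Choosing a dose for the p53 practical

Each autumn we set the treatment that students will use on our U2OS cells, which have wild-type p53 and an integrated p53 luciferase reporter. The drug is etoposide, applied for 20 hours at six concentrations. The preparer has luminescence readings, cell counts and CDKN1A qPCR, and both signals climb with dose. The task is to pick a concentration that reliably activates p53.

The usual practice is to accept agreement between reporter and qPCR as p53 activation, which can fail when a drug destabilizes nucleosomes. Some intercalators raise both readouts without p53, so they call for matched knockout cells and a control that damages DNA alone. Etoposide is just such a control. It causes breaks through topoisomerase II and leaves nucleosomes intact, so the ordinary reading holds and no knockout is needed here.

1. Subtract the blank and divide luminescence by cell count, because etoposide slows growth and treated wells hold fewer cells.
2. Divide each treated value by the vehicle value, so that doses can be compared as fold induction.
3. Confirm that CDKN1A rises at the same doses, which shows that an endogenous target responds too.
4. Choose the lowest dose giving a clear, repeatable rise in both, to limit cell loss, and record the result as p53 activation.
5. Revisit this entry if anyone substitutes an intercalator such as doxorubicin. Reports on those drugs are mixed, so check the substitute in p53-deficient cells.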